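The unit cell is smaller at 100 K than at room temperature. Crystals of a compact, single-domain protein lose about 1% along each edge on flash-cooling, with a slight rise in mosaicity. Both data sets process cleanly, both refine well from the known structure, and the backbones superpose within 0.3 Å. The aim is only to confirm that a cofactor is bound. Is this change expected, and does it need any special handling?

Yes, this is expected, and it needs no special handling. A 1% contraction along each edge is about 3% in volume, which is typical of flash-cooling, as is the slight rise in mosaicity. Backbones agreeing within 0.3 Å tell you the structure is essentially unchanged.

Refine each data set in its own cell and keep them unmerged, since that much contraction can change the intensities appreciably. Use the same free reflections for both, ideally inherited from the known structure.

To confirm the cofactor, refine without it and look for connected positive Fo-Fc density of the right shape at about 3 sigma. If it was in your starting model, remove it, shake the coordinates slightly and refine again to reduce bias. A polder map helps if the density is weak. Then build it in and check that its contacts make sense and its B factors resemble those of neighbouring residues. Much higher values usually mean partial occupancy.

Use the higher-resolution data set for the figure, and save the map from before you added the cofactor, as that is your most convincing evidence. Seeing the same density at room temperature also shows that it isn't cryoprotectant.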